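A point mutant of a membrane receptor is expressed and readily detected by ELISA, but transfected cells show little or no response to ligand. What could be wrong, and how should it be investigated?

The likeliest problem is that the mutant is made but never reaches the surface, since an ELISA on lysates or permeabilized cells also counts protein trapped in the ER. Next come defective ligand binding and defective coupling to signaling. If the ELISA used intact cells, start with those two.

Resequence the construct, then compare it with wild type and empty vector by live-cell flow cytometry or surface biotinylation. If surface levels are low, Endo H sensitivity supports ER retention, and a day at 27 to 30°C may rescue delivery. Titrate wild-type DNA down to match the mutant's surface level, which shows whether receptor number alone explains the weak response.

If surface expression is normal, measure labeled ligand binding and extend the dose response to about 100 times the wild-type EC50. Lost binding suggests a damaged site or local misfolding, which conformational antibodies can help distinguish. Test them on cells even if they bound well in a lysate ELISA, since solubilization and capture may hide a folding defect.

Normal binding with little response points to failed activation or coupling, so test an early event such as phosphorylation or G protein activation. Check the raw baseline too, because a constitutively active mutant can look unresponsive when plotted as fold stimulation. If wild type also responds poorly, replace the ligand and check the assay first.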